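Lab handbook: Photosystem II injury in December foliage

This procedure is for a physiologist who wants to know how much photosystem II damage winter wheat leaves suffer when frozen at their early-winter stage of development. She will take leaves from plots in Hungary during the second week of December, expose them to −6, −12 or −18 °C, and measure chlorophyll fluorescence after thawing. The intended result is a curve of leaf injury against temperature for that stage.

Early sampling causes trouble when leaf fluorescence is used to rank wheat for winter survival, which February leaves predict better. This project asks about December leaves themselves, so December is the correct time.

1. Collect visibly undamaged leaves of similar age, and note the recent weather. This defines the stage that the curve describes.
2. Bag ten leaves per treatment with ice, which limits supercooling. Keep a control set dark at 2 °C to account for detachment and storage.
3. Cool the others in darkness from 0 °C to their targets at 1.5 °C per hour, hold for four hours, and rewarm at that rate to 2 °C. Identical rates keep treatments comparable.
4. Dark-adapt all leaves for 30 minutes at room temperature, so that functional reaction centers are open, and measure Fv/Fm.
5. Calculate percentage loss as 100 × (1 − frozen mean/control mean), which expresses injury relative to unfrozen tissue.

Keep the December collection date, and report the curve as photosystem II injury at that stage.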